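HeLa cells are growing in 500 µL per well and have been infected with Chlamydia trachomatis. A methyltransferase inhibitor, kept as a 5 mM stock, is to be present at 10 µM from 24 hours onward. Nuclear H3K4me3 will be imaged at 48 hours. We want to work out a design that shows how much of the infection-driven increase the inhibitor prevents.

Methylation reflects addition minus removal. Late in infection, demethylase activity falls, so the mark accumulates. Fresh medium partly counters this accumulation, possibly by resupplying iron and α-ketoglutarate, although that mechanism is unproven. Refeeding all wells therefore shrinks the increase invisibly, even though the vehicle comparison stays fair.

It follows that the old medium should stay. Adding stock volume v requires 5,000v = 10(500 + v), giving about 1 µL. Give vehicle wells equal solvent, and leave other infected wells untouched. Agreement between those two controls indicates that dosing preserved the phenotype.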